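A double mutation in the scaffold protein TKS5 is meant to test whether lipid binding brings it to endosomes, the cell's sorting compartments. Recruitment vanishes, so lipids look essential. Yet the substitution that removes lipid binding does little alone. Its companion does the damage, by breaking an association with a membrane protein.

Likewise, replacing all the aromatic residues in the disordered segments of TDP43 stops both droplet formation and efficient RNA splicing. But two of those residues support splicing separately, and a narrower change prevents droplets while largely sparing it. In both proteins, one alteration harms two functions, and the intended target takes all the blame.

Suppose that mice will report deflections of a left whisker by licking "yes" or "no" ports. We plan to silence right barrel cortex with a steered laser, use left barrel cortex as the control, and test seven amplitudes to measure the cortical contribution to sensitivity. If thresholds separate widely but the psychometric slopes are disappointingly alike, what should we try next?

Like those mutations, one-sided silencing may do two things. Removing sensory evidence corresponds to removing lipid binding or droplets, while disturbing the balance between hemispheres is the unintended change. Contralateral silencing can favour "no" and ipsilateral silencing "yes", probably through competing downstream circuits. The threshold gap would then exaggerate the sensory loss, however many trials were added. Findings differ among laboratories, so this needs testing locally.

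The protein problems yield to a smaller alteration, but here the useful step is a larger one. Interleave contralateral, ipsilateral and bilateral silencing with laser-off trials, matching light per site and including zero amplitude throughout. Fit a logistic curve to each condition, reading bias from the intercept and sensitivity from the slope. Check whether the unilateral intercepts and false alarms shift oppositely and cancel bilaterally. If so, estimate the sensory contribution from the remaining bilateral loss of slope, which may be small.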